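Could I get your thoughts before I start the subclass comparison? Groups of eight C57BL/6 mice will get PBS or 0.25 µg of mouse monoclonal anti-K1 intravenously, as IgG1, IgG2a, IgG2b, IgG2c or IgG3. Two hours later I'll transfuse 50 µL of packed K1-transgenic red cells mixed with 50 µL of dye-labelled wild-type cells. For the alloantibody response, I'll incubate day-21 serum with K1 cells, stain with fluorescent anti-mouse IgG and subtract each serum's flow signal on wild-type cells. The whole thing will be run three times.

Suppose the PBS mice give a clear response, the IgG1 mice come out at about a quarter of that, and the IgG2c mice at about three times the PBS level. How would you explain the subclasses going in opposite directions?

If this result were misleading, the obvious unseen step would be detection of the injected antibody itself. It is K1-specific mouse IgG, so neither wild-type subtraction nor the PBS group would expose it. However, 0.25 µg in roughly a millilitre of plasma starts at about 250 ng/ml. Tissue distribution and a half-life of around a week leave roughly 10–30 ng/ml by day 21, before allowing for consumption by several hundred million K1 cells or dilution for staining. To explain the IgG2c result, that remnant would need to give twice the signal of a clear active response, which is implausible. Carryover also cannot add signal to bring IgG1 below PBS.

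A secondary antibody that favours certain subclasses could also make a change in the recipients' subclass mix look like a change in amount. With a broadly reactive anti-IgG, this might shift the ratios modestly, but it is unlikely to create a twelvefold separation.

The Fc regions offer a better explanation. Mouse IgG1 engages inhibitory FcγRIIB relatively strongly and activates mainly through FcγRIII. IgG2c, which is native to C57BL/6 mice, engages activating FcγRI and FcγRIV well. The same red cells can therefore reach different phagocytes with different accompanying signals. Simple epitope masking fits poorly, since the dose supplies at most roughly two thousand antibodies per K1 cell and masking would not produce enhancement.

The likeliest reading is real, subclass-dependent regulation of the recipients' own response. IgG2c probably enhances it through activating Fc receptors, improving dendritic cell uptake and CD4 T cell help. IgG1 probably suppresses it through poorly immunogenic removal of cells or antigen, possibly with inhibitory signalling. The serum data establish the directions, while the mechanism would need Fc receptor-deficient recipients and measurements of K1 cell survival and surface antigen. Loss of activating receptors should remove the IgG2c enhancement.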